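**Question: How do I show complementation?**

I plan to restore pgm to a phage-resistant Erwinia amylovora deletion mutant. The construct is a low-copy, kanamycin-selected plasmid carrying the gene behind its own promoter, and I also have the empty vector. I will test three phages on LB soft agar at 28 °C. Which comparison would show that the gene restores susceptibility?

**Best answer**

Supplying a gene often means supplying something else too, and that extra can produce the result. In fly neurons, even a silencing RNA with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery.

With pgm, the troublesome extra is usually a sugar inducer, which can restore infection by itself. That requires adding an inducer, though, and your gene runs from its own promoter.

Use the ordinary comparison. Spot tenfold phage dilutions on the wild type, the empty-vector mutant and the complemented mutant, all on the same medium. Divide each titer by the wild-type titer. If susceptibility returns only with the insert, credit pgm.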